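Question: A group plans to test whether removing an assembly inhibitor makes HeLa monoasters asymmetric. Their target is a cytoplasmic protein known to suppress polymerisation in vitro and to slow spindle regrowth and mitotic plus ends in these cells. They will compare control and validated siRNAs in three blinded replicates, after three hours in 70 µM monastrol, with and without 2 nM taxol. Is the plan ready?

Model answer: It resembles designs that work backwards from an effect to a cause, which mislead when opposing causes share that effect. Rescued asymmetry can, for unknown reasons, follow depletion of an assembly promoter, so an unfamiliar protein could be wrongly named an inhibitor. Reports are mixed, and one should check where any assigned role comes from.

That error needs an unknown role for the asters to fill in. Here there is none, because biochemistry, regrowth and plus-end speeds already agree. The group reasons forwards from a known change to its consequence.

The plan is ready. They should compare asymmetric fractions across the four conditions and, if depletion gives a rescued increase, report that removing this inhibitor causes taxol-sensitive asymmetry.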